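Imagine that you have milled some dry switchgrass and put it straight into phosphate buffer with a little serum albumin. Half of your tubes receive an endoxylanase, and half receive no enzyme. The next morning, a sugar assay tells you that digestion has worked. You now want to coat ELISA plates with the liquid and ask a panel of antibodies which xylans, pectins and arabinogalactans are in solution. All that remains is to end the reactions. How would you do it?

Most of you would reach for the heat block. Yet with un-pretreated grass, five minutes at 95 °C can cost you much of the soluble arabinogalactan and rhamnogalacturonan-I signal. The likely explanation, still unproven, is that these glycans are bound to proteins that precipitate, so removing the solids first is no safeguard. Instead, ice the tubes for five minutes, spin and filter them cold, and snap-freeze the liquid. Heat an extra set of no-enzyme controls, and trust heating only where they match their unheated partners within replicate variation.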